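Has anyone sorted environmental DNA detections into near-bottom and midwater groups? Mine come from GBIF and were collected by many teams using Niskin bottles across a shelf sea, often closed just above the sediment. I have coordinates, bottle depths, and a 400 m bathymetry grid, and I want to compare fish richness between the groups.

Most people first delete detections deeper than their pixel, but that may erase about half, leaving few near-bottom samples. Instead, report two separate tests. Exclude depths beyond 500 m located on that contour's shallow side, expecting very few. Then subtract grid depth from bottle depth, both positive downward. Differences within your depth accuracy mean near-bottom, more negative ones mean midwater, and larger positive ones should be kept but left unclassified. This loss isn't seen everywhere, so check a random subset and map the failures before comparing richness.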